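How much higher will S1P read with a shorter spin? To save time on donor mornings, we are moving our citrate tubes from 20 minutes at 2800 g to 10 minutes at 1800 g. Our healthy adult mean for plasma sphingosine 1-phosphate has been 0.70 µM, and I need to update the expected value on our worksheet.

It may actually read lower. Your new spin can already clear most platelets, while the old one can add a little S1P, perhaps from compressed erythrocytes.

Count platelets under both protocols first, as removal differs inexplicably between labs. If both are platelet-poor, pencil in 0.9 × 0.70 = 0.63 µM, which is only a guess. If many remain, re-spin the separated plasma and recount before assuming any decrease.

Experience elsewhere is mixed, so process each donor's blood both ways and set your final value to 0.70 × exp(mean(ln(new/old))).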